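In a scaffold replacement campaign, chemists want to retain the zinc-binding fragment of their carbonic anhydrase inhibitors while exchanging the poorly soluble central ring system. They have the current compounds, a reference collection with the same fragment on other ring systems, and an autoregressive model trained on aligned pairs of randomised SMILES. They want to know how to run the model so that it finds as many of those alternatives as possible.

Begin with the training data. Aligning two related molecules often gives their strings a common beginning, with differences appearing afterwards. A model predicting successive tokens should therefore tend to preserve whatever comes first.

It follows that the input should lead with whatever must survive, which here is the zinc-binding fragment. Canonical or random starts leave that choice uncontrolled, and leading with the central rings would protect the unwanted part.

Accordingly, match the fragment, generate shuffled non-canonical strings, and read RDKit's _smilesAtomOutputOrder. Select one per compound that starts with the fragment and finishes it soonest, since a correct first atom does not guarantee the rest. Leave decoding unforced so that no prefix locks in the old centre. Rare replacements need many attempts, so sample thousands at temperature 1.2.

This reasoning predicts higher fragment retention and higher recall, meaning the fraction of distinct reference scaffolds recovered per input, excluding its own throughout. The mechanism is unproven, so test both predictions against canonical and randomly rooted inputs on a few compounds at equal budgets.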